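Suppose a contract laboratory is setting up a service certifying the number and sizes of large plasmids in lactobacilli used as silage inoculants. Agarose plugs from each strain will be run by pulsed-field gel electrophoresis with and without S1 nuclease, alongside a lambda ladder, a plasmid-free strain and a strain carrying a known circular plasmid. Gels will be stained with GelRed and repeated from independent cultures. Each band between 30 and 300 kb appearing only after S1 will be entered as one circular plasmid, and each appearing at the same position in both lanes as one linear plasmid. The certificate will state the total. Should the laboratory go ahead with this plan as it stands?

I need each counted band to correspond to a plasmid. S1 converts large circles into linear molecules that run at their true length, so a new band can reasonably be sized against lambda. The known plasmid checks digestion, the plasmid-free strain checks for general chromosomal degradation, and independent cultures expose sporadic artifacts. But the certificate states a total, so I also need each band to hold only one plasmid. Could it hold two?

Suppose a strain carries a linear plasmid and a circle, both near 100 kb. Without S1, the linear molecule forms a band while the circle can stay in the well. With S1, the circle opens and runs to that same position. I would see one band in both lanes, enter one linear plasmid, and miss the circle entirely. Two similar circles would merge after S1 too. Extra brightness might hint at this, but it also varies with loading and copy number. Neither control strain tests for overlap, and independent cultures would reproduce it. Even the linear assignment is uncertain, because a circle broken once during preparation runs at its full length.

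I would not launch with this rule. From gels alone, the laboratory should certify a minimum, describing a shared band as at least one plasmid of about that size, possibly linear. An exact total should be issued only from a validated genome assembly in which every replicon is reconciled with the gel.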